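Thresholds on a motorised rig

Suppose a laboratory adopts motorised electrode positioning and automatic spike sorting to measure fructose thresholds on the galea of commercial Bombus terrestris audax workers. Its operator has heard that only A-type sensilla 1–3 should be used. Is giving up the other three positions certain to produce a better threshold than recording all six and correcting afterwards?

No. The restriction is workable, but it has not been compared with correcting pooled data. It does leave less background to mistake for a sugar response. Sensilla 4–6 fire more to water than 1–3, however the electrode is moved, and in practice sorting does not distinguish those spikes from the main sugar neuron's. A fixed correction is unsafe because certain sugars, such as xylose above about 10 mM, stop the water firing.

Program the rig for sensilla 1–3, compare every fructose concentration with water, and accept the lowest giving significantly more spikes.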